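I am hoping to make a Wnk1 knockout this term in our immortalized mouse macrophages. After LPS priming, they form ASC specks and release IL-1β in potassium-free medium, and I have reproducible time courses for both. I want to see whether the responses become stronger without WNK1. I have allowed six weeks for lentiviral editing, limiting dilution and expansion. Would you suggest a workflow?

Expand first, delete last and skip cloning. WNK1 restrains NLRP3, so nulls would probably be lost to pyroptosis over those weeks, though the evidence is indirect. An inflammasome-deficient parent would permit cloning but spoil your readouts.

Immortalize macrophages from CreERT2 mice with both Wnk1 alleles floxed. Once you have enough cells, treat for 48 hours with 4-hydroxytamoxifen, titrated by immunoblot. Run your time courses straight away against equally treated controls, checking LDH release before stimulation. Alternatively, use primary macrophages from homozygous floxed LysM-Cre animals.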